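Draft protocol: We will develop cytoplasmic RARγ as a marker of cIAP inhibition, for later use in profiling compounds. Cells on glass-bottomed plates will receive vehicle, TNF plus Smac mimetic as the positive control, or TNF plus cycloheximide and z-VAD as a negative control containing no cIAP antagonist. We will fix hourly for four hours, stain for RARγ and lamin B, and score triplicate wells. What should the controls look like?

Comments: The draft treats one protein's relocation during cell death as the signature of one pathway. Yet a protein can be released on its own under one stimulus and as part of a wider loss under another. The images look alike, however clean or reproducible they are.

Here, expect cytoplasmic RARγ in both treated groups. You might then decide that the negative control also inhibits cIAPs, and later misclassify compounds in the same way. Lamin B would give no warning, since it can remain even in leaky nuclei.

The difference shows in a related protein. RARα stays nuclear under TNF plus Smac mimetic, but accompanies RARγ under TNF, cycloheximide and z-VAD. The cause of that broader release is unknown, and it is no evidence of a shared mechanism. Please revise as follows.

1. Image RARα alongside RARγ for every control and compound, matching cells, labeling and timing, and including times before rupture.
2. Calculate C/(C+N) for each protein from background-subtracted, integrated cytoplasmic and nuclear intensities. Compare changes with the variation among vehicle wells.
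3. Confirm the control patterns by fractionating the endogenous proteins.
4. Test each ingredient separately. Smac mimetic alone should release RARγ.
5. Keep a compound as a candidate only when RARγ shifts without RARα. If both shift, record the release as not specific to RARγ.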